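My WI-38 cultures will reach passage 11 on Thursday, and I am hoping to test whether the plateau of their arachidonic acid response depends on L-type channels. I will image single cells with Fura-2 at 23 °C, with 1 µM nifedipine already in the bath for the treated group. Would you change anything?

Yes, begin in drug-free buffer. Nifedipine itself drives the Fura-2 ratio upward in these cells, and having it there from the outset can fake or mask a reduced plateau.

Image for two minutes, then wash it in for the whole planned exposure, with a parallel vehicle run. If the rise is specific to nifedipine, set it aside and try exchanging about 50 mM NaCl for KCl. Follow up any entry with an unrelated L-type blocker. This combination still needs validating in WI-38, so accept channel involvement only if that blocker leaves resting cells unchanged and lowers both potassium-evoked entry and your plateau.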